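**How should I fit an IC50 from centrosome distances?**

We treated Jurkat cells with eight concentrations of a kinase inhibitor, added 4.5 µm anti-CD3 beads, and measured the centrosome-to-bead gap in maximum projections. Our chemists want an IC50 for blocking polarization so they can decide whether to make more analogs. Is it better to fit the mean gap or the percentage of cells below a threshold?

**Best answer:** Either curve could describe inhibition of bead uptake. Jurkats can readily engulf anti-CD3 beads, leaving them near the centrosome without a surface synapse.

Repeat the titration with mouse anti-CD3-labeled cells on flat, anti-mouse IgG-coated chambers (15 minutes, 37°C). Fix, take z-stacks, and fit the fraction whose centrosome sits centrally against the chamber floor.

Uptake rates aren't well established, so measure yours in 3D with a membrane marker. Do likewise for primary T cells, keeping only beads proven external. Frequent uptake means changing to chambers there too, because the leftover cells may be unrepresentative.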